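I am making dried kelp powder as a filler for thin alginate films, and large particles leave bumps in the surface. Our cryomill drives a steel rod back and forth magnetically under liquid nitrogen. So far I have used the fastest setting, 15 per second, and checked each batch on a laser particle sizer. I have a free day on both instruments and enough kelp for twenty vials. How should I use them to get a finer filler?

Spend your first vials on speed. A magnetically driven rod can grind less effectively when pushed too fast, and extra minutes may not rescue the batch. Give equal kelp portions four 3-minute cycles at rates of 8, 10, 12 and 15, with identical cooling. Look for the smallest Sauter mean diameter, and watch the 90th-percentile size, since oversize pieces cause your bumps. Explore duration only at the best speed. The evidence comes from dried root, so use the remaining vials to repeat that speed and those on either side.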